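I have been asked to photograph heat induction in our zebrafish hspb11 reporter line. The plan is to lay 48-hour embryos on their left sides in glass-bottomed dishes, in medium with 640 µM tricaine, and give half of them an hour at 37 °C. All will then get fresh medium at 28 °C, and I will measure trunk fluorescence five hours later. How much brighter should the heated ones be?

Before guessing, I notice that something included for the sake of observation will be acting on the animal while it responds. Such aids can alter the process under study without killing anything, and when every group gets them, no group shows normal behaviour. The FUCCI-4 cell cycle reporter is an example: its fluorescent histone can slow the proliferation of the human U2OS cells being timed, possibly by disturbing chromatin.

My aid is the anaesthetic, and it quiets the very muscle I am measuring. Mild heat appears to induce this reporter through muscle hyperactivity, rather than through temperature itself, and tricaine during the heating hour alone abolishes the response. Changing the medium afterwards comes too late. I should expect no difference, and could easily blame a perfectly good line.

I will therefore heat the embryos unanaesthetised, in small wells where they can move, and immobilise them only for the photographs 4–5 hours later. I will keep a heated and unheated pair in tricaine too, with 20–30 embryos in each of the four groups. Mean heated fluorescence divided by its matching control should be near one with tricaine and clearly above one without.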